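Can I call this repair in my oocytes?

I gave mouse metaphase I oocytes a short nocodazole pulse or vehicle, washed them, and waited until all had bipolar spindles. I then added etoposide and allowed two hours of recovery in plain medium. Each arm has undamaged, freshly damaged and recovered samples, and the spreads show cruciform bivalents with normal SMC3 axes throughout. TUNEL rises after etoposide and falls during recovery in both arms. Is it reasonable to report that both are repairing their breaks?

Best answer: Yes. A falling TUNEL signal becomes misleading when damaged oocytes recover without microtubules. That combination disorganises the bivalents and probably keeps the labelling enzyme away from breaks that are still there. Your oocytes had rebuilt their spindles before they met etoposide, and they recovered without nocodazole, so damage and spindle loss never coincided. The normal bivalents in your recovered samples fit with that. Go ahead and read the decline as repair, comparing each arm with its own undamaged and freshly damaged samples and showing the variation between replicates.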